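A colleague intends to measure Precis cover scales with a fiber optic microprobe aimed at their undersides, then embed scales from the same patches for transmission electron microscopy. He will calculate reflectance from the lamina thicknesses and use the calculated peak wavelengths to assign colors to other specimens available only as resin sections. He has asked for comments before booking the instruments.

The plan needs a comparison step. Measured Precis features can be roughly 60 nm redder than an ideal film calculated from sections, equivalent to about 20 nm of lamina. Not every lab finds this, so he should test both instruments on a known film, then compare measured and calculated positions across several hues.

Only a consistent shift justifies fitting his own offset. That fix is worth trying first but unproven, and it reveals neither the cause nor the true thickness. He should adopt it only if it better predicts patches excluded from fitting.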